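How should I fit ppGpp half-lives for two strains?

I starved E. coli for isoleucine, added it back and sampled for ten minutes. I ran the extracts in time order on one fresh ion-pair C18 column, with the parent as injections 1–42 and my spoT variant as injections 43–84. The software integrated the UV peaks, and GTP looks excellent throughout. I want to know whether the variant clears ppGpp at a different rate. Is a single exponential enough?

Your variant began at injection 43, within the 30–50 range where ppGpp can start splitting, even on columns that last 250. Divalent metal buildup is the suspected cause. Progressively missing a flat component would mimic faster decay, however good GTP looks.

Before fitting, compare a ppGpp standard before and after flushing with 50 mM EDTA, pH 8.0. Check pH compatibility, bracket the flush with 5% acetonitrile and re-equilibrate. Then rerun both strains interleaved, washing every 20–25 injections. If spikes at late-timepoint concentrations remain unmeasurable, quantify ppGpp separately by anion exchange.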